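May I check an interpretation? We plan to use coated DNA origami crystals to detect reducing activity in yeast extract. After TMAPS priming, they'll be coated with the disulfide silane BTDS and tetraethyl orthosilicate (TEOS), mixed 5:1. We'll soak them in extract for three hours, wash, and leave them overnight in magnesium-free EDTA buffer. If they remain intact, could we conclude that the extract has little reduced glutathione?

Magnesium carried over from the extract is the obvious concern, but washing and overnight chelation deal with it. The weaker link is that your responsive ingredient must compete with an inert one during assembly. If the inert one reacts first, it can make a support that stands whatever happens to the other. TEOS probably gets that head start over bulky BTDS, so a strongly reducing extract could read as negative.

Intact crystals would therefore be inconclusive. Even at your ratio, TEOS can leave the coat resistant to 10 mM glutathione, though not every laboratory finds this, and you should check yours.

Build the sensor without TEOS, using enough BTDS to compensate for slower deposition: about 1.9 µL undiluted per 40 µL of primed crystals at 30 nM monomers. Warm gradually from 4°C over eight hours and shake overnight. Before interpreting any extract, confirm that crystals given fresh 10 mM glutathione collapse in your assay while those given plain buffer survive.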